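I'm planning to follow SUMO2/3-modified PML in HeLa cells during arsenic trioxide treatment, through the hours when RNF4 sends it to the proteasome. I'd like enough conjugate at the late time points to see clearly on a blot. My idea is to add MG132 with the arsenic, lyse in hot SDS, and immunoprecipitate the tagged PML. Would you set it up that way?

Yes, I would. The case where MG132 works against you involves p53 fused to the ZNF451 E3 module, where it reduces the SUMO2/3 signal recovered from cleared HEK293 lysates. Experience with proteasome inhibitors isn't uniform across labs, so anyone using such a fusion should test the drug against vehicle before adopting it.

Your conjugates, however, are being destroyed by the proteasome. Arsenic promotes SUMO chains on PML, RNF4 recognizes those chains and adds ubiquitin, and degradation follows. Blocking that last step preserves the material you want to see.

Add MG132 when you add the arsenic, and include the usual untreated and arsenic-plus-vehicle dishes to show the starting level and the normal loss. Keep the hot SDS lysis, because arsenic makes PML poorly soluble in mild buffers. Dilute the SDS into buffer containing N-ethylmaleimide, immunoprecipitate, and blot for SUMO2/3 and the tag at each time point. Go ahead with MG132 as you planned.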